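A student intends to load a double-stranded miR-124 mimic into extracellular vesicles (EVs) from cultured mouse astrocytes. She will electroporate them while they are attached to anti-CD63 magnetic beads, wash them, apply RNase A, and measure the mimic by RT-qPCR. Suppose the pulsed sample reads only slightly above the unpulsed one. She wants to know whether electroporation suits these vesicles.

**1. What would most people try first, and what is wrong with it?**

They would add washes or RNase. With human cell-line EVs on anti-CD81 magnetic polystyrene beads, that brings little benefit. Mimic adsorbs to the coated beads and partly survives both treatments, inflating the unpulsed reading and making electroporation look weak. She should treat the same background as a real possibility on her beads.

**2. What should she change?**

She should block before adding mimic, starting with 25 µg/mL poly(A) RNA in electroporation buffer for 5 minutes at room temperature. Next she adds mimic to 10 ng/µL, pulses, and ices the samples in 5 mM EDTA for 45 minutes. She collects the beads, washes once with 200 µg/mL RNase A in TE, and rotates them in fresh solution for 20 minutes at room temperature.

**3. How does she reach a verdict?**

She includes unpulsed EV-beads with and without poly(A), cleaned up identically. Lower signal with poly(A) is the expected result. On seeing it, she keeps the blocker and judges electroporation by U6-normalized signal over the blocked, unpulsed control.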